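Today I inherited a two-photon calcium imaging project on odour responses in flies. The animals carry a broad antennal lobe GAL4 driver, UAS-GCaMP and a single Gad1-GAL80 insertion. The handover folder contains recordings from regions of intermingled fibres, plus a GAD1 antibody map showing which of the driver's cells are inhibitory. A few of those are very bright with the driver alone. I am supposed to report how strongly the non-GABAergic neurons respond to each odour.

I cannot assign these signals from the antibody map. GAL80 must bind GAL4 to repress it, so strongly driven inhibitory cells might still make GCaMP despite containing GAD1. I will stain this exact genotype for GCaMP and GAD1 beside siblings lacking GAL80, checking fibres as well as cell bodies. If inhibitory cells remain labelled, I will try a second GAL80 copy and stain again before making new recordings. I will describe the existing traces by the cells actually labelled, which could be a mixed population.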